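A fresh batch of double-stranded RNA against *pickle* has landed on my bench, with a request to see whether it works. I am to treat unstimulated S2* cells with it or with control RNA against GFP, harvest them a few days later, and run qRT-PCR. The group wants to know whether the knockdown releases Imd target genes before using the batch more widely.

Most people would reach for Diptericin primers, and here so will I. Their blind spot for Pickle loss arises in female flies six hours after strong *Providencia rettgeri* or *Listeria* infection. There I'd read *Attacin D* and, since labs get differing results, check it in a *pirk* mutant. My samples are unstimulated S2* cells, where depleting Pickle raises Diptericins several thousandfold. I'll measure Diptericin against the GFP control, along with *pickle* itself to confirm depletion. If *pickle* falls and Diptericin soars, I'll release the batch to the group.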